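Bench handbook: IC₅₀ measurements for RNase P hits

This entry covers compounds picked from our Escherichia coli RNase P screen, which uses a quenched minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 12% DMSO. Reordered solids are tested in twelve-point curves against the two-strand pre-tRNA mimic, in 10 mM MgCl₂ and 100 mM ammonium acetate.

Each rate reflects enzyme, substrate, buffer and solvent together. DMSO tolerance can drop from 30% under our screening conditions to roughly 2% under follow-up conditions, so expect 12% to inhibit.

1. Titrate 0–12% DMSO in the mimic assay before making stocks, because known limits rest on few assays.
2. Accept only levels that preserve the solvent-free initial rate, because vehicle normalization hides losses.
3. If dosing needs more, concentrate stocks or dissolve solids in PEG 200, which can work at 10% final.
4. Check solubility and titrate PEG too, since compatibility is not guaranteed.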